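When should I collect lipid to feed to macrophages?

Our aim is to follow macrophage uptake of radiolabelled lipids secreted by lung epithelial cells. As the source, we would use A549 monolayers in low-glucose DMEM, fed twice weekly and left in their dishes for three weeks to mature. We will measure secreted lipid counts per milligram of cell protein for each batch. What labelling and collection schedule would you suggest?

Waiting three weeks is the customary route to mature A549 cells, but in this medium it misses their best secretion. Output per unit protein tops out near day 7. By day 15, over a third of the cells are dead or dying, so your macrophages could receive membrane debris too. By day 25, hardly any phosphatidylglycerol is being made.

Plate 200,000 cells per 90 mm dish with 10% serum and feed on day 3. Switch to serum-free medium with 0.5 µCi/mL carbon-14 acetate on day 5, and collect your material on day 7.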